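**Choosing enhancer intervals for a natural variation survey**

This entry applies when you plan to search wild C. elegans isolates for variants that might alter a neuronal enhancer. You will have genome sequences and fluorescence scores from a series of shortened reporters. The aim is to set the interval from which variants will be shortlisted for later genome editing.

Substitute the flanks, as well as deleting them, before excluding their variants. A twk-16 reporter stays weakly and broadly active with both flanks deleted but is silent with them replaced, so truncation alone can draw an interval too narrowly.

1. Start from the shortest specific fragment, because needed sequence may lie outside the conserved block.
2. Clone that fragment, its core and a double flank replacement into identical vectors. Match length and base composition so that spacing and GC content are preserved.
3. Choose three or more lines each by transformation marker only, so that silent lines are represented.
4. Record target and off-target frequencies separately, since a core can retain labeling while losing specificity.
5. Keep flank variants on the shortlist if either alteration differs from the reference beyond the variation among lines.

Is this certain to give the right interval? No. It can reveal a disagreement but cannot explain one. The effect is documented for one enhancer, with one promoter and one replacement per flank, and its relevance at the native locus is unsettled. Use the result to prioritize edits, and take the wider interval whenever the tests conflict.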